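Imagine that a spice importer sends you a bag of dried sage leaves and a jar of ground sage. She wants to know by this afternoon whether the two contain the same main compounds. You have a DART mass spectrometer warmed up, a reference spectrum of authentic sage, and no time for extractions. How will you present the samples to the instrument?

Most people worry about the powder but hold the leaf in forceps, although dried leaves also scorch and shed into the inlet, contaminating later spectra. Enclose both. Fold filter paper in half twice, put 10 mg of leaf or 20 mg of powder in the cone's tip, and clamp it shut with that tip on the gas axis. Vapours pass through while solids stay behind. Try thirty seconds, at 350 °C for leaf or 200 °C for powder. Expect weaker minor peaks, and run empty cones to check for carryover.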